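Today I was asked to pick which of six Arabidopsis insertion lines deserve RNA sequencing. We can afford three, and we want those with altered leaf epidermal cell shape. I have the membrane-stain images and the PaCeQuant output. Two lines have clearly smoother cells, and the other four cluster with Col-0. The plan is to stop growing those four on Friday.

I could be discarding a line with extra lobing. Segmentation can lose large, deeply lobed cells, making such a line look ordinary while smooth lines still stand out. Retesting the output would inherit that loss.

Before choosing, I'll check overlays for missed cells and, blind to genotype, trace every complete, focused cell touching each image's diagonal. I'll compare area, circularity and solidity with Col-0, using plants as replicates and trusting the tracings if the methods disagree. These four may well be normal, but I'll call them that only if the traced confidence intervals exclude a meaningful difference.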